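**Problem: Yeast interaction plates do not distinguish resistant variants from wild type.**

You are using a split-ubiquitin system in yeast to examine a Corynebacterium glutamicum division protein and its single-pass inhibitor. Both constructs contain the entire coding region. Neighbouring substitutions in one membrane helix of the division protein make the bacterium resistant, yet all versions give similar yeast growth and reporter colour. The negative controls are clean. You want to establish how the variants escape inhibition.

**Possible cause:** The inhibitor may no longer reach the bacterial septum. Your reporter records whether two fusions meet often enough in a yeast membrane to release a transcription factor. Complete proteins may pass that test despite a defect that prevents recruitment at home. Expression levels or extra contacts could contribute. The evidence for such masking is limited and comes from bacterial two-hybrid work, so let the native cells decide.

**Remedy:**

1. Look at the inhibitor in Corynebacterium before proposing an overactive or tolerant target. Replace the native target gene with each allele, express fluorescent inhibitor and a separate division marker, and count the proportion of marked rings that contain inhibitor.

2. Blot for the fusion. Diffuse fluorescence beside intact rings indicates failed recruitment only if the protein is intact and comparably abundant. If it is rapidly degraded, delete a responsible protease in every strain being compared.

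3. Map the targeting region with truncations and swaps from a protein of similar topology. Select a stable piece by its localization, even if that is faint and division continues. Skip the fragment assays if no piece localizes alone.

4. Retest wild-type and resistant targets in yeast with that piece, running the entire inhibitor in parallel. Keep both ubiquitin halves on the cytosolic side.

5. Co-immunoprecipitate the piece with the target from the bacterium. Express recovery relative to wild type across independent cultures.

6. Test specificity. Target depletion should disperse the inhibitor, whereas depletion of another complex member should not. Inhibitor substitutions at the proposed interface should abolish both localization and inhibition.

7. Measure cell length with the inhibitor absent.

**Interpretation:** Rings lacking inhibitor, weaker fragment binding and ordinary cell length support escape through impaired recruitment, whatever the original plates showed. If the inhibitor still arrives or the cells are short, pursue tolerance or activation.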